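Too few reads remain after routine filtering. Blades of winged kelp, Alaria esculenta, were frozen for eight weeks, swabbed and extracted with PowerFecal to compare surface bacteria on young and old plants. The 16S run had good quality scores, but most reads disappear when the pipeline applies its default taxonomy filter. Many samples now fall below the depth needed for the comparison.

**Likely cause:** Check whether the discarded reads are chloroplast sequences. Swabs tear the kelp's outer cells, and bead beating can release more host DNA. Deeper sequencing would waste the same proportion of reads.

**Remedy:** Return to unswabbed frozen tissue and separate the bacteria before lysing anything.

1. Immerse 1.5–5 g of similar blade pieces, without growth zones, in sterile phosphate-buffered saline with 1% BFR Peroxyvir. This detergent–enzyme product releases the biofilm.
2. Agitate at 25 °C for two hours at 180 rpm.
3. Centrifuge for 15 minutes at 300 × g and discard the algal sediment.
4. Recover cells from the supernatant at 10,000 × g for 10 minutes at 4 °C.
5. Try QIAamp Fast DNA Stool, which uses no beads. Accept low yields that amplify undiluted, because freedom from inhibitors counts for more in kelp.

**Verification:** Hope for roughly a tenth of reads or fewer to be chloroplast, but check triplicates and blanks, as few species have been examined. Analyse washed and swabbed samples separately, because recovery alters taxon proportions.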